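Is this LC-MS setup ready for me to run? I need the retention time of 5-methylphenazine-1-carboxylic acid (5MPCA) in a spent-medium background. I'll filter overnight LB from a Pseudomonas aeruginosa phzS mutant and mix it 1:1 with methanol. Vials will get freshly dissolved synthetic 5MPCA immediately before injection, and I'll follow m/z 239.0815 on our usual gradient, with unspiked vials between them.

A blocked pathway and a search for its intermediate make me pause, since cells don't necessarily accumulate what they can no longer process. These mutants can leave almost no 5MPCA in their medium, for unknown reasons. Reports conflict, so anyone using one as a source should check. The alternative is E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown at 30 °C under selection, with 5 mM dithiothreitol added to its filtrate for greater activity.

But that failure requires depending on cells for the compound, and mine comes from a bottle. The mutant supplies only background. I need no different strain and no reductant, so I'll inject as planned and take the retention time from the peak that rises on spiking.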